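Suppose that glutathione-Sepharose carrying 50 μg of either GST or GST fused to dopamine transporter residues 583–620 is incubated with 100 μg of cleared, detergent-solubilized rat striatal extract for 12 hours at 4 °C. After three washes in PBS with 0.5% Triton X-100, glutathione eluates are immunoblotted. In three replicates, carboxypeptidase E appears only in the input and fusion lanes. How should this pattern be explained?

The obvious reading is that the transporter tail captures carboxypeptidase E from the extract. With so much bait and a long incubation, sticking to the beads or tag is conceivable. However, the GST control has the same resin, at least as many GST molecules, and the same incubation and detergent washes, yet is blank all three times. That background therefore cannot explain the band. The pattern shows that residues 583–620 are sufficient to associate with carboxypeptidase E in solubilized extract, directly or through another protein. This is a sound in vitro result, and whether the two meet in intact neurons is a separate question.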